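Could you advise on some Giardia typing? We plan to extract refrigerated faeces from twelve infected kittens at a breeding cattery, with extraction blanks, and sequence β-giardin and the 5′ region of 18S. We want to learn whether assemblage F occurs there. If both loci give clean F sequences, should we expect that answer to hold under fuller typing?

You would be relying on agreement between similar tests, and such tests can overlook the same thing. Optical muscle probes, for instance, can agree at two spacings while both understate an oxygen fall, probably because both sample fat. With Giardia, your two assays often miss assemblage B, probably through uneven amplification of mixtures, so matching F sequences leave zoonotic status open.

That weakness matters when a conclusion depends on something being absent. You are asking whether F is present. Fuller typing might find B alongside it, but F would still be there. Expect your answer to hold, run the two loci as planned, and report F as present if they agree.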